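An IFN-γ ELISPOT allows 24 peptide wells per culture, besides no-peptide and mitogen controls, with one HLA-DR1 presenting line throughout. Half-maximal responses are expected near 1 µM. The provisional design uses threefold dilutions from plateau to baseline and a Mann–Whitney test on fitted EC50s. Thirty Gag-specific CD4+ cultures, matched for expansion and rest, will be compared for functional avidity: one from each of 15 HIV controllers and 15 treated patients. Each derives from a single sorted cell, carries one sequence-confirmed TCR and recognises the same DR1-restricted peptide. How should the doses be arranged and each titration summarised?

Twenty-four wells allow eight doses in triplicate or twelve in duplicate. With threefold steps, eight doses span about 2,200-fold and twelve about 180,000-fold. A curve of ordinary steepness needs roughly an 80-fold range to rise from 10% to 90%, so eight would suit a clone sitting at 1 µM. But what about one ten or thirty times more sensitive? It would lose its baseline, and such differences are the point of the comparison.

Twelve doses descending from 100 µM reach about 0.6 nM and still place four or five concentrations on the rising section. Are duplicates precise enough? At 100 spots per well, counting noise is around 10%, and the fit pools information across doses. The resulting error should be small beside severalfold differences among clones.

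Could something other than avidity set the midpoint? At 1 µM, 100 µl contains about 6 × 10¹³ peptide molecules, vastly more than the DR1 molecules on the presenting cells, so depletion through binding is negligible. Peptide loading will influence the absolute EC50, but the peptide and presenting line are common to every culture. Matched expansion and rest limit differences in activation state, and one confirmed TCR per culture excludes a curve blended from several clonotypes.

Cultures may still differ in the fraction of cells that secrete. At countable spot densities, this mainly changes the plateau, which a separately fitted maximum accommodates. The mitogen well shows responsiveness, but need not match that peptide maximum.

Is the sample really fifteen against fifteen? Each clone comes from a different person, so the values are independent and Mann–Whitney is appropriate. One clone represents its donor's repertoire noisily, but that variation is already included in the spread the test uses.

Run twelve threefold dilutions in duplicate from 100 µM, fit a logistic curve to each culture's background-subtracted counts against log concentration, and summarise it by its log EC50. Then compare the thirty values with the planned test.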